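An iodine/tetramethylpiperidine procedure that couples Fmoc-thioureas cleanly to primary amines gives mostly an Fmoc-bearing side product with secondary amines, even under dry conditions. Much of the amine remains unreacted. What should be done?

Replace the tetramethylpiperidine (TMP) with N-ethylmorpholine, because the side product is most likely the guanidine formed from TMP itself. Although hindered, it is still a secondary amine and can attack the reactive Fmoc-carbodiimide. Primary amines outcompete it, but slower partners may not.

1. Check the side product by LC-MS. The TMP adduct is 107 heavier than the thiourea and should also form in a blank without the amine. The urea from hydrolysis would be 16 lighter, but is less likely under dry conditions.
2. Start with 10 to 20 equivalents of N-ethylmorpholine. This mild tertiary base cannot form a stable adduct, and a large excess improves the yield without removing Fmoc. It suits morpholino amines, so pilot other partners on a small scale.
3. To 1.1 equivalents of amine in dry dichloromethane at room temperature, add 1.2 of iodine, then the base, and the thiourea last. If the amine is a salt, free-base it or add another equivalent of base.
4. If conversion remains poor, use 1.5 equivalents of EDC hydrochloride and 2 of DIPEA in dichloromethane, which avoids oxidant altogether. Mukaiyama's reagent is another good option.

Longer reaction times are unlikely to help, since the adduct is a dead end, and prolonged exposure to secondary amines removes Fmoc. Cutting back the TMP leaves the competitor in the flask, so if it must stay, use the intended amine in excess. TMP remains fine for primary amines.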